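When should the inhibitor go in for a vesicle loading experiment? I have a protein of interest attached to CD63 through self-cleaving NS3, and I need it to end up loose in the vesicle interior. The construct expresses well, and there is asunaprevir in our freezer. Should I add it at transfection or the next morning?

Do not add it to your production culture at all. The active protease seems slow enough that some protein gets sorted before being cut loose. With the drug, you collect almost entirely anchored protein, and washing followed by as much as three days of warmth does not release it. Harvest drug-free cultures at 48 hours, purify cold and regard cleavage as finished. Since this is based on one cargo in one cell line, blot your vesicles beside a small control made with 3 µM asunaprevir and compare the free band per particle.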